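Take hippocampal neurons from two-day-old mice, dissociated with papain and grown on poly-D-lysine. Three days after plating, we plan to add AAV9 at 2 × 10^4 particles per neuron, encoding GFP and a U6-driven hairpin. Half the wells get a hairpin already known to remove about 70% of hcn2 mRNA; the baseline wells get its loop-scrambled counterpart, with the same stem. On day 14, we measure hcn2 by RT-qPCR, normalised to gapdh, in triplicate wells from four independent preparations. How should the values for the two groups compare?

The comparison depends on whether the baseline hairpin is inactive. Dicer removes the loop from a hairpin, and the guide strand that directs silencing comes from the stem. Scrambling only the loop therefore leaves the same hcn2-targeting guide. A different loop can alter processing efficiency, but it would have to nearly abolish processing to make a valid negative control. That is unlikely, particularly with eleven days of strong U6-driven expression.

Transduction or GFP could also shift hcn2 expression. However, both groups receive the same capsid, dose and reporter, so any such effect should be shared and is unlikely to separate them.

The two groups should therefore give similar hcn2/gapdh values, with a ratio near one. Assuming transduction matches that behind the known knock-down, both will sit at roughly 30% of the untreated level, with perhaps a modest difference from loop processing. A working hairpin would thus appear to have failed. The baseline should be replaced with a hairpin whose stem is scrambled or otherwise has no mouse target, and untransduced wells should be included to confirm that this control leaves hcn2 unchanged. Against that baseline, the expected reduction of about 70% should appear.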